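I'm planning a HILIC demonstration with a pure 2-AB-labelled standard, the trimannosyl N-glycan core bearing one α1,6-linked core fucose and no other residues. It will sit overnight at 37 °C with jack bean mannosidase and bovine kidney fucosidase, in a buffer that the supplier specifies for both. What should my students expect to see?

Mixing enzymes usually raises doubts about the buffer, but yours suits both.

I also considered whether the bottle might hold something besides what you ordered, much as powder sold as the seaweed polymer fucoidan can consist of other carbohydrates. Kidney fucosidase can harbour a little β-N-acetylglucosaminidase, apparently enough for an overnight digest with mannosidase to wipe out minor GlcNAc-capped glycans and make them seem fucosylated. Unknown peaks lost that way need their own glucosaminidase digest and a mass measurement.

But that contaminant needs an exposed terminal GlcNAc, and your standard has none. Its two core GlcNAcs remain behind the β-linked mannose, which α-mannosidase leaves in place. Go ahead as planned. The students should see the starting peak replaced by the single-mannose core near 2.6 glucose units, reflecting the loss of two mannoses and one fucose.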